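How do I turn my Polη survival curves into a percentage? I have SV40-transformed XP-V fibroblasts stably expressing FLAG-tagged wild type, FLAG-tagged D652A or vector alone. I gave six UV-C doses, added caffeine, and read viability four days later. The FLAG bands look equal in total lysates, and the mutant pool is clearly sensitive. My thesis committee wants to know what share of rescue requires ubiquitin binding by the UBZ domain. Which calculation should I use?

Curves like yours arise from two things together: how much polymerase gets onto chromatin and how well it works there. A UBZ substitution can reduce chromatin accumulation while the total FLAG band looks normal. Yet Polη lacking the entire domain reaches chromatin and rescues considerably if directed to the nucleus. Your three pools could therefore give too large a percentage, and you need a few more.

1. Most importantly, express residues 1–511 followed by a nuclear localization signal. This removes ubiquitin binding without leaving a mutated finger behind.

2. Make a full-length mutant of PIP2, the PCNA-binding box near residue 707, which the truncation also loses. Expect nearly wild-type rescue.

3. Check whether PCNA binding conceals a role for the UBZ. Put alanines at the conserved hydrophobic positions of PIP1, near 443, and PIP3, near 483, in both of those constructs. Full-length single and double mutants rescue well, but the triple is impaired. Still poorer rescue by the mutated truncation argues that the UBZ contributes.

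4. Fractionate all pools with and without UV. Remove soluble protein with mild detergent, release chromatin protein with micrococcal nuclease, and blot both beside whole-cell and insoluble material. Don't substitute foci, which PIP2 mutants lack despite working well.

5. Obtain D37, the dose leaving 37% survival, for stable pools with matched expression. Rescue lost equals (wild-type D37 − construct D37)/(wild-type D37 − vector D37).

Should D652A prove depleted from chromatin and more sensitive than the truncation, give your committee the truncation's loss minus the PIP2 mutant's loss, multiplied by 100. Expect a partial contribution. The additional sensitivity of D652A cannot be assigned to a binding defect that both proteins share, and its cause is unproven. If the two agree and reach chromatin normally, your original interpretation is safer.

Present the percentage as approximate, because the truncation also drops RAD18-binding, REV1-binding and regulatory sites and might escape normal control.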